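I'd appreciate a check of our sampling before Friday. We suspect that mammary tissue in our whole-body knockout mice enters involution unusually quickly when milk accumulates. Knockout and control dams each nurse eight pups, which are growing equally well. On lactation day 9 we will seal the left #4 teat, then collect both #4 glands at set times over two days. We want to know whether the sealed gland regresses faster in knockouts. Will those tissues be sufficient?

Yes, they will. Sampling #4 alone causes trouble when a normal result is used to dismiss involution as the reason for underweight pups, since thoracic #3 may have regressed independently. You are asking about the response of one gland that you sealed yourself. That gland and its open partner contain the comparison you need, so keep your design.

Check that each seal holds and that the right teat is still being suckled. At every collection time, photograph and weigh the two glands. Fix a matching region from each, and freeze the remainder without the lymph node.

Quantify alveoli, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Expect the signaling changes and shed cells to precede alveolar collapse, because a newly sealed gland first swells with milk.

For each dam, subtract the open gland's value from the sealed gland's value. Compare those differences between genotypes over time, treating each dam as one replicate. An earlier rise in pSTAT3 and cell death, with an earlier fall in pSTAT5, would support your hypothesis. Describe the result as the response of #4 to local milk stasis.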